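Procedures that separate molecules can break associations that the experimenter meant to keep. Gel filtration, for example, should sort a protein complex from its free components. If the complex depends on opposite charges, ordinary buffer salt and dilution can split it, and true partners appear unrelated. The weakest contacts are the first casualties of handling.

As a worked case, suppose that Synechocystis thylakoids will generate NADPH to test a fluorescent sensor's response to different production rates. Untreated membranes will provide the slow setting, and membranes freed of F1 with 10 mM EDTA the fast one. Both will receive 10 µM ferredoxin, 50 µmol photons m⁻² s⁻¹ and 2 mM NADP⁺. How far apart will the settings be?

Again, a wanted association must survive conditions chosen for separating something else, and may give way. The partners are now the membrane and its phycobilisome antennae, and EDTA treatment replaces the column. Reduced light capture will slow the fast setting and narrow the test range.

Because EDTA removes antennae along with F1, the known gain is only about 35%. Milder conditions help on the column, but here dropping to 2.5 mM gives much the same rate. Keep 10 mM, wash into 10 mM MgCl₂, and supply both preparations with purified phycobilisomes, at about 18 µg phycocyanin and 9 µg allophycocyanin per 5 µg chlorophyll. After 20 minutes in darkness and pelleting, the settings should differ about twofold.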